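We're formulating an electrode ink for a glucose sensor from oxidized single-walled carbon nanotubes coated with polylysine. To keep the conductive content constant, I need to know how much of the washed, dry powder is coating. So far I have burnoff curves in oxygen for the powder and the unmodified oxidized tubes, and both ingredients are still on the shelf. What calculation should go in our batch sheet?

Enter coating wt% = 100 × (N_powder − N_support)/(N_polylysine − N_support), where N is nitrogen mass percent from elemental analysis. Have the powder, starting tubes and your exact polylysine salt measured, and count the remainder as tubes.

Amine-rich coatings can apparently take otherwise stable nanotubes with them as they burn. Subtracting your curves could therefore exaggerate the coating, perhaps twofold or more. That isn't established for your material, so compare both estimates on this batch. A much higher burnoff figure suggests that tubes are being consumed.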